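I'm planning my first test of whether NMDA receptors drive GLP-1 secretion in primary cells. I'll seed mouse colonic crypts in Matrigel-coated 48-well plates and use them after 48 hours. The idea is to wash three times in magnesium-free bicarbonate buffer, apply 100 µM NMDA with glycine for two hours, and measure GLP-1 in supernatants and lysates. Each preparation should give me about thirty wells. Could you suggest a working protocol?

Check that your crypts stay attached before committing a preparation to that buffer. Omitting Mg²⁺ is the standard way to unblock NMDA receptors, but established adherent crypts can detach rapidly without it. The likely cause is that integrins need Mg²⁺ to hold the matrix. That is unproven, and cold washes softening the Matrigel or bicarbonate turning alkaline outside CO₂ could be responsible instead.

1. Divide spare replicate wells among buffer with no MgCl₂, buffer with 1.2 mM MgCl₂, and controls left in warm medium.

2. Photograph marked fields. Take both buffer groups through all three washes and the two-hour incubation with matched temperature, pH and handling, then recount attached crypts in those fields. This reveals whether loss depends on magnesium, without showing that integrins are involved.

3. If crypts hold in both buffers, confirm viability and secretion, and proceed without Mg²⁺. If both groups lose more than the controls, correct temperature, pH, coating or washing, and repeat.

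4. If only the Mg²⁺-free wells lose crypts, start by trying 1.2 mM in both washes and stimulations. No safe minimum is established, so pilot 1.2, 0.6, 0.3 and 0.1 mM. Choose the lowest that preserves attachment, viability and basal secretion.

5. If they tolerate no reduction, try modest KCl depolarization to relieve the block. Give controls the same KCl, because it triggers secretion itself.

6. Compare NMDA with vehicle in your chosen buffer. Any remaining Mg²⁺ can still block many channels, so a negative result won't exclude functional receptors.

GLUTag cells keep normal viability and basal secretion without Mg²⁺, making them a workable fallback if you need zero and the crypts won't hold. Their NMDA responses are unconfirmed in primary cells, however. Since primary cells are your question, run the attachment check and use the lowest level your crypts tolerate.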